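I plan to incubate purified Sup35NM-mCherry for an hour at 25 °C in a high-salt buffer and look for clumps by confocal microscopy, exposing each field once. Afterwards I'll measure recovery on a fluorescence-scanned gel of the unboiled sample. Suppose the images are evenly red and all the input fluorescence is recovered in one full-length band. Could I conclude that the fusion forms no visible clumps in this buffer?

Best answer: Most people would ask whether repeated imaging had bleached the clumps, but you expose each field only once.

A subtler issue is that you watch a tag and draw conclusions about its owner, which fails if the two can be found apart. Marmoset sperm can fluoresce without any detectable transgene, possibly because cells acquired from a littermate deposit the protein on them. Likewise, diffuse Sup35NM-mCherry cannot show that yeast lacks the [PSI+] prion: known carriers usually look diffuse too, probably because cleavage leaves soluble, glowing pieces. That job needs a GFP or TagRFP-T fusion and a known positive.

For loose pieces to hide clumps, however, there must be loose pieces. Your recovery gel would put all the fluorescence in intact fusion at the end of the experiment, so the light in your images would belong to the protein you care about. Go ahead and report that it formed no microscopically visible clumps in that buffer within the hour.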